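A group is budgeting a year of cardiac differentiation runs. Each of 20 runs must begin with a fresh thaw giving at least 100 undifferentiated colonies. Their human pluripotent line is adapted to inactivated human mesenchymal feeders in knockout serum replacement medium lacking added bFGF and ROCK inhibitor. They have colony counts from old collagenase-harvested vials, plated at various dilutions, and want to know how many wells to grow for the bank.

Suppose a harvested well supplies N pieces, each with probability p of surviving and founding a colony. Its expected yield is Y = Np. Preserving clumps protects p but keeps N small. Dissociation greatly increases N, so Y can rise even if p falls. This plausibly explains why Accutase single cells can outperform collagenase clumps on these feeders. Budgeting from the old vials could therefore lock in a wasteful harvest.

Neither N nor p needs measuring. A recovery well given a fraction f of a harvested well has an expected count C = fY, so Y = C/f.

Evidence is too sparse to supply a conversion factor. Instead, freeze matched wells in DMSO as strained Accutase single cells and as clumps, one well per vial. Thaw each into triplicate wells of fresh mesenchymal feeders, omitting bFGF throughout because it lowers p. Take C as the mean number of undifferentiated, alkaline phosphatase-positive colonies near day 12. If f = 1/12, then Y = 12C.

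Using the better harvest, round 100/Y up to whole vials and multiply by 20. Grow that many wells, plus extras for reserves and for post-thaw karyotype and pluripotency checks.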